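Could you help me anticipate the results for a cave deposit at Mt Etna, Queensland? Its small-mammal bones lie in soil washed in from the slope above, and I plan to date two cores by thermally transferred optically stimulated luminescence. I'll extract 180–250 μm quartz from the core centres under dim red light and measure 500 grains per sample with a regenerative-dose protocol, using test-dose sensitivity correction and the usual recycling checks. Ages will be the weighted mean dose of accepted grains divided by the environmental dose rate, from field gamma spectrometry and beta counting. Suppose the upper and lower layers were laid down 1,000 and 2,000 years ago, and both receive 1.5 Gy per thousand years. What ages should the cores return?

Luminescence gives a burial age only if daylight emptied the signal before the grains were buried. The ordinary fast OSL signal in quartz resets in seconds to minutes of sunlight, but the thermally transferred signal needs weeks to months, and often retains a residual even then. Soil washed a short way into a cave is unlikely to get that exposure, so inherited doses of roughly tens of grays or more are plausible.

Your layers have accumulated only 1.5 and 3 Gy since burial. Even a 15 Gy residual would add 10,000 years. Sensitivity correction and recycling checks do not detect inherited dose, and averaging 500 grains will not remove it. This signal is also so dim at a few grays that well-reset grains would probably be rejected.

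The cores should therefore return ages far older than 1,000 and 2,000 years, plausibly tens of thousands of years or more, and not necessarily in stratigraphic order. Use conventional single-grain OSL with a minimum age model, checked by radiocarbon on charcoal or well-preserved bone.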